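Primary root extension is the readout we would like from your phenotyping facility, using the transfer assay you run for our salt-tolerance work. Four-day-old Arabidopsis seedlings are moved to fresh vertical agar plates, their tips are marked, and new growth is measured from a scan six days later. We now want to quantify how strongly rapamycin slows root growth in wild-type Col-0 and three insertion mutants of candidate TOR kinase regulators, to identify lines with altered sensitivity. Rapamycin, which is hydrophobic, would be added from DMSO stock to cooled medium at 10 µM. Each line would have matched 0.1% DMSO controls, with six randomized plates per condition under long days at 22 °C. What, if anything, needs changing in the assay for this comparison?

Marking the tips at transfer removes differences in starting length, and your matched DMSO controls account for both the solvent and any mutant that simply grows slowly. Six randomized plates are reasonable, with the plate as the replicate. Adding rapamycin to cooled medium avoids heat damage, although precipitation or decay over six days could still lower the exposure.

That makes me ask what a six-day length would mean if the drug stopped acting partway through. It would mix the strength of inhibition, which you want, with its duration. A root growing at half speed for one day and normally for five would finish only about 8% short, looking almost like a resistant one. Extra plates would sharpen that understated figure without correcting it, and extra rapamycin might simply fail to dissolve.

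Nothing in your description tells me that the effect will wear off. It has taken experimental measurement to show that, at around 10 µM in solid medium, it can last just a day or two. Those observations are sparse and the cause is unsettled, but following growth over time costs little more than pen marks.

I would therefore record tip positions each day from transfer onwards and trace the intervals on the final image. Normalize every interval to the same genotype's solvent plates for that day, which will show directly when inhibition starts and whether it ends. Then test whether the mutants' proportional responses differ from Col-0 within a single period of active inhibition, most likely the opening 48 hours, and report any later recovery separately.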